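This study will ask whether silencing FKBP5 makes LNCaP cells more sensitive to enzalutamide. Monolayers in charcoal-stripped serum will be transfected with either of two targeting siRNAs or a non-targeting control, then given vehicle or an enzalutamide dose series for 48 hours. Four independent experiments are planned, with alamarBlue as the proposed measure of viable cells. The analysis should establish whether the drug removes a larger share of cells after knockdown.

Sensitisation will be judged from DNA content. Enzalutamide produces a dose-dependent increase in alamarBlue fluorescence in androgen-deprived LNCaP monolayers, while their DNA and ATP stay steady or decline slightly. If knockdown simply blunted that increase, the fluorescence curves would separate and suggest sensitisation with no additional cells lost. If it enlarged the increase, real sensitisation could be hidden.

1. Each experiment will include matched wells for DNA, ATP, direct counts and confirmation of knockdown. Separate wells are needed because both the DNA and ATP assays destroy the cells.

2. At 48 hours, we will inspect the DNA wells and read alamarBlue. We will note any higher signal from wells that look no fuller, but normal appearance will not validate the reading.

3. We will remove the medium gently, lyse those wells and quantify DNA with PicoGreen. At each dose, relative DNA will be the treated value divided by the vehicle value for the same siRNA. This separates the drug response from any effect of knockdown alone.

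4. The primary measure will be relative DNA after knockdown divided by relative DNA with control siRNA, at the top dose. Values below one indicate sensitisation. We will calculate a confidence interval from the log values, treating each experiment as one replicate.

5. We will repeat that calculation with CellTiter-Glo and with counts. ATP, like DNA, escapes the false rise, although it remains an open question how well either follows counts under this treatment.

6. For each siRNA, we will divide vehicle-normalised fluorescence by relative DNA. A result above one marks extra signal per unit of DNA. Cell-free enzalutamide wells will also be read, as we do not know whether they will be clean, but a clean result would not rule out an effect that needs cells.

We will conclude that knockdown sensitises the cells only if both siRNAs deepen the loss of DNA and the cross-checks agree.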